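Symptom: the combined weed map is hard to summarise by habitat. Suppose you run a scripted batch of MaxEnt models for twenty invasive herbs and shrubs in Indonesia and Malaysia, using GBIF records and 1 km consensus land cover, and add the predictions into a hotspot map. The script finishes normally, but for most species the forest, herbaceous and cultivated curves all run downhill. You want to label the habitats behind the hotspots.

Background: For these plants in Southeast Asia, predicted suitability mostly decreases as influential class scores increase, and many highly suitable sites have no high-scoring class. Both observations come from examining curves and maps and have not been tested statistically. Consensus scores combine the amount of cover with agreement among source maps, so labelling the hotspots "edge habitat" from the curves is unsafe. Adding models together does not remove that ambiguity.

Procedure:

1. Return to the individual models. Open the marginal curves, taking classes above 5% permutation importance first, and record whether contrasting classes fall together. Shrub responses to mixed forest are an exception to the general decline.

2. Remove open water and calculate one additional raster, whose value at each pixel is the maximum of the remaining class scores. The same raster serves every species.

3. Display it next to each suitability map and the hotspot map. Look for suitable areas where the maximum is low. This is the decisive comparison, and it is made by eye without a set threshold.

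4. Where suitable areas gather in those pixels, stop inferring preference from the curves alone. The overlap does not prove misclassification, because the prediction and the new raster share their inputs.

Deciding whether to keep the layers: One possibility is that the models follow classification uncertainty. Another is that the weeds grow, or are mostly collected, in disturbed mosaics, in which case deleting land cover could discard real signal. Examine finer imagery at a sample of presences with low maxima. True patchworks are compatible with either preference or collection bias. Uniform cover suggests classification problems, and the first remedy to try is replacing the classes with quantitative measures of vegetation structure or function.

Resolution: Expect many hotspots to coincide with low maxima. Label those "high predicted suitability in uncertain or mixed land cover", and publish the maximum-score raster alongside them.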